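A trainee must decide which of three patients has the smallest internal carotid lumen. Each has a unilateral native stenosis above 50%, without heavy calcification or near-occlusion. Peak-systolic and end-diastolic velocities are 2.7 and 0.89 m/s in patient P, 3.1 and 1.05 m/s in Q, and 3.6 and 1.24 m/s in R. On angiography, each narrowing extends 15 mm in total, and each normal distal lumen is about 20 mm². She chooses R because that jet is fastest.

Question 1. When can choosing the fastest jet mislead, and does it here?

It can mislead when stenoses of at least 50% differ in length. From around 7 mm, a longer lesion tends to show a higher velocity at the same lumen area, making it look tighter than it is. These three all extend 15 mm, so length cannot explain their different velocities. The ordinary reading stands: R is probably tightest, followed by Q and then P.

Question 2. What steps support her answer, and would calculating areas change it?

She records the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV) in m/s. She notes total length (L) in millimetres, taken in diastole from the view where the narrowing appears longest. She looks for lesions under about 7 mm, which would need flagging, and finds none. Seeing equal lengths, she ranks by velocity.

If she also wants areas in mm², she calculates both 0.31 × L/(PSV − 2.02) and 0.12 × L/(EDV − 0.63). Her velocities are comfortably above 2.02 and 0.63, near which the estimates become unstable. Both expressions give roughly 7 mm² for P, 4 mm² for Q and 3 mm² for R. There is no marked disagreement to prompt remeasurement, and no value must be rejected for exceeding the distal lumen. With L constant, the calculation necessarily returns her original order.

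Question 3. What should she report, and how could she verify it?

She should report R as most likely to have the smallest lumen, based on velocity. Doppler is an imperfect guide to area and should not determine treatment by itself. She can verify the order with angiographic densitometry or existing intravascular ultrasound. Support for the length relationship varies among laboratories, so she should also test it against such references before using it on lesions of unequal length.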